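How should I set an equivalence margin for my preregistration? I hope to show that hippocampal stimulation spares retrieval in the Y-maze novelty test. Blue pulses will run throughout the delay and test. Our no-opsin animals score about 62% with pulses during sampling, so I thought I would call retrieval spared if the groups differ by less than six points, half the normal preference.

Novelty preference in controls can depend on when the light is on. Delay-plus-test illumination may leave even no-opsin mice near 50%, so your groups could match simply because neither shows a preference.

Assume 50–55% for now. Since the evidence is slim, pilot tethered controls with your exact timing, and proceed only if they clearly beat chance. Your margin then becomes 0.5 × (their mean − 50). Also preregister above-chance control performance as a requirement for interpreting equivalence. Two groups at chance indicate assay failure and cannot establish spared retrieval.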